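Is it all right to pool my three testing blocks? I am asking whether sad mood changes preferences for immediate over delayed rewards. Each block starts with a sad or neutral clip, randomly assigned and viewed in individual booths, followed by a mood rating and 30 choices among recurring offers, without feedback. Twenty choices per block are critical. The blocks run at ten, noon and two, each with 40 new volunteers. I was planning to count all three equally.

Each of your observations comes from someone who arrives, watches one clip, makes 30 choices and leaves. Your blocks are separate sittings, and every critical choice follows that person's first induction.

Pooling becomes costly when the same people go through clip after clip while choosing among the same stimuli. Their ratings may respond every time while the effect on their choices dwindles, so later blocks dilute the average. In that design, you would concentrate the critical trials after the first clip.

You have new volunteers in every block, however. The two o'clock participants are as fresh to the clips and offers as the ten o'clock participants. Restricting the main test to the morning would discard two thirds of your sample for nothing.

Go ahead and pool them. Fit a mixed-effects logistic regression to the critical choices, with mood group as the predictor of interest and random effects for participant and offer. Include sitting as a covariate to allow for time of day, and report the mood ratings as your usual manipulation check.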